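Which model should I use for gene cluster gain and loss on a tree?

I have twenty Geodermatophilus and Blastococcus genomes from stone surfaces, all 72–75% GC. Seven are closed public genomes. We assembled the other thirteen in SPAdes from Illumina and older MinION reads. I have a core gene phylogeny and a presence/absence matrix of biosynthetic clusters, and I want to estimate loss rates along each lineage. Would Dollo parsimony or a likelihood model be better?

First rebuild your thirteen genomes using only the MinION reads, because either model will treat false zeros as biology. Hybrid SPAdes depends on an Illumina graph that can lack entire clusters at extreme GC, even with deep PCR-free data and ample long reads. The omissions can top a tenth of a genome, creating apparent losses on precisely the branches you sequenced.

Assemble with Canu and polish with Pilon, which older nanopore data need. Align each result with its hybrid and find (long-read length − hybrid length) / hybrid length, after removing contaminants and duplicated ends. Annotate both, match clusters at the nucleotide level, and reconcile split calls.

For each remaining zero, map raw long reads to a genome that has the cluster. Keep the zero only if the long-read assembly lacks it and there is no cluster-specific coverage. Code unresolved cells as unknown, then fit a likelihood model that accepts missing states.

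Findings vary across labs, and hybrids around 30–68% GC may lose almost nothing, so check how much your own matrix changes.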